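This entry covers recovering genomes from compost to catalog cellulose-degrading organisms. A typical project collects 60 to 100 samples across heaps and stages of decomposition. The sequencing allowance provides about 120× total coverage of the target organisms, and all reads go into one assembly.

Sequencing everything and running CONCOCT by default risks split or mixed genomes, because noise and pseudocounts dominate log coverage near zero.

1. For CONCOCT, select 10–20 contrasting samples, since 6–12× each gives steadier profiles.
2. Record coverage per sample, because pooling destroys abundance differences.
3. If every sample is required, bin raw counts with a multinomial mixture such as MetaGen, which turns extra shallow samples into useful information.
4. Before ordering, compare accuracy on simulated splits of your allowance, because the evidence is inconsistent and may not apply to compost.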